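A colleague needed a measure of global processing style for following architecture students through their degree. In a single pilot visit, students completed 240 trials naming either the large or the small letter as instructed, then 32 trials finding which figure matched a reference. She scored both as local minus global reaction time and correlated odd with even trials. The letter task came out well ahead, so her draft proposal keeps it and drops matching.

This probably discards the better trait measure. Retest is approximately stability × √(R₁ × R₂), where each session's R is 2h/(1+h) for split-half h. Stability, the persistence of error-free scores, differs sharply by task. Expect instructed letters to retest around 0.3-0.4 however consistent they look within a visit. Undirected matching can approach 0.7 even using reaction times, though that evidence is thin. A split-half from 32 trials is too uncertain to cap retest, even after correction. Keep matching provisionally, repeat both tasks a week later, and compare retest correlations, bootstrapping students.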